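## High-phosphate food can also be acidic food

Raising dietary phosphate with NaH2PO4 or KH2PO4 also adds acid, and a sodium chloride control does not reproduce that acid. Any feeding experiment built this way changes phosphate and acidity together, so you risk crediting phosphate with an effect of the formulation.

Even the direction of the response is in question. In rats, high-phosphate diets made with these dihydrogen salts can paradoxically raise intestinal phosphate uptake, after a sudden switch from low-phosphate food or with four-hour daily feeding. With all diets at pH 7.2, that rise is absent in brush-border vesicles from the jejunum. Uptake is instead lower after five days on 0.6% or 1.2% phosphorus than on 0.1%, although the fall is less consistent than the absence of a rise.

Acidity is a possible explanation for the paradoxical rise. Another difference, such as the base diet, could also account for it.

Be alert whenever a diet sheet lists only monobasic phosphate as the supplement, especially if uptake goes up as phosphate goes up.

## Blending salts to pH 7.2

A blend of dibasic and monobasic salts is a workable way to match diet pH, though it is not known to change uptake relative to dihydrogen salts alone. Starting from an AIN rodent diet with 0.1% phosphorus, use these amounts per kilogram of food:

- For 0.6% phosphorus, use 18.9 g K2HPO4 and 8.1 g NaH2PO4.
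- For 1.2% phosphorus, use 41.3 g K2HPO4 and 17.7 g NaH2PO4.

The richer blend supplies nearly 2% potassium, so count the salts' sodium and potassium when you formulate the diets. Keep feeding schedules and sampling times the same across groups.

## Checking your own diets

Results differ between labs, so check how uptake responds in your own system. Measure each diet's pH in identically prepared water slurries. If the values differ, feed small groups low-phosphate, usual high-phosphate and pH-matched high-phosphate diets side by side, and compare uptake in the intestinal segment you study.

## Beyond the jejunum

The added acid is a matter of chemistry and applies to any diet supplemented only with dihydrogen salts. The absence of a rise cannot be assumed for the duodenum, where the rise can also occur, or for females, other species or whole-animal absorption. In those settings, run the same comparison with your own readout.

Credit a rise to phosphate only if it persists with pH-matched diets. Until then, name the salt and report an effect of that diet.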